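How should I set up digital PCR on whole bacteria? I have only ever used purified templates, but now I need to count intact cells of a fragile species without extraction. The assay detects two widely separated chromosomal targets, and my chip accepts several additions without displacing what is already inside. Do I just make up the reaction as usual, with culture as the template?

No, give the culture its own loading step. Partly fill the wells with cells in PCR-compatible growth medium, at about 0.1 cells per well. Next add PCR mix to reach 1x, and finish with oil.

Fragile bacteria can break open in PCR reagents. In a shared tube, their targets drift apart on fragments and read as free DNA, whereas inside a well they still give one double positive. Hurrying reduces time in the tube but cannot eliminate it. Run a premixed sample alongside, because the size of the bias needs measuring for your reagents.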